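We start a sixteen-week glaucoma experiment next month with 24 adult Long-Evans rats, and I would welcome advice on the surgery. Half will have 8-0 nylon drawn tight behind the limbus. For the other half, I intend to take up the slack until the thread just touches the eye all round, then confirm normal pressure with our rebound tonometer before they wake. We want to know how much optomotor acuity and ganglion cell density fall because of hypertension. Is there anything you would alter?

Taking up the slack is the natural way to tie a sham, but it often doubles pressure three to five weeks later, even in adults. Your postoperative check would miss this, and damaged controls would mask your effect.

Leave those loops very loose instead. Once each knot is secured, you should see gaps between thread and conjunctiva; sliding forceps under is not enough. Measure all rats weekly through week sixteen, awake and on a fixed schedule. Commit now to a sham criterion, such as 80% or more of readings under 20 mmHg, and add spares for failures.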